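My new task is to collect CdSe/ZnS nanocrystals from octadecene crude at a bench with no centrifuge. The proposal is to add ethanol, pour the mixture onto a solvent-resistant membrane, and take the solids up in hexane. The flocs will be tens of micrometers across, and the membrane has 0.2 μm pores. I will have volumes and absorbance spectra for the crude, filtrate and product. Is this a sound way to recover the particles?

The usual move is to precipitate with ethanol and expect the solid to be caught, and its weakness is that a precipitate need not stick to anything. As far as the eye can tell, dot agglomerates made in ethanol don't adhere to flat slides. Whether they stay in a bed of silanized glass beads is unsettled. If I were using such a bed, I would load with methanol, which leaves the oil as a separate phase, and verify capture on a small column.

But my pores are 0.2 μm wide, and my flocs will be around a hundred times wider. The membrane will stop them by size, so adhesion doesn't come into it. Dispersed nanocrystals would pass straight through, which makes flocculation exactly the step I need. The work can follow the ordinary route.

1. I will note the volume of crude and keep a small sample for its spectrum.
2. I will add ethanol and mix until the particles flocculate, as in a normal workup.
3. I will filter the suspension and rinse the flask onto the membrane with ethanol, saving all the filtrate.
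4. I will wash the cake with ethanol, which keeps the particles flocculated while carrying off oil and free ligand.
5. I will change the receiver and redisperse the cake in hexane. The clean receiver matters because the freed particles can now cross the membrane.
6. I will multiply first-exciton absorbance by dilution factor and volume for the crude, filtrate and product. Product over crude gives recovery, and filtrate over crude shows how much got through.

Those measurements will give me the yield for this filter, so I have no need to borrow a figure from bead columns. Nothing in the job requires the dots to cling to a surface. I am going ahead with ethanol precipitation and filtration as proposed.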